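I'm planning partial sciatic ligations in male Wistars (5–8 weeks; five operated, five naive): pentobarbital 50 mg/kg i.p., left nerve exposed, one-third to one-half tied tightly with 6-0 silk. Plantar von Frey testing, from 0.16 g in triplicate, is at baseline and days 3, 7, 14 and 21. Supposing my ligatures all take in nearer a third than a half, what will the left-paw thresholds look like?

A tight partial ligature makes the enclosed axons degenerate while their spared neighbours continue to supply the paw. Inflammation around those fibres, ectopic firing and spinal sensitisation then make light touch provoke withdrawal. A third of the nerve is within the model's normal range and is enough to start this process.

Could exposing the nerve cause the same change, given that your controls are unoperated? The wound is in the upper thigh, well away from the plantar skin, and any sensitisation from careful dissection is usually mild and fades within about a week. It might contribute at day 3, but would not explain a large drop persisting at days 14 and 21.

Expect left-paw thresholds to fall clearly by day 3 to 7 and stay low through day 21. As a rough guide, baselines of 8–15 g might drop to 1–5 g, depending on your response criterion, while naive rats stay near baseline or rise slightly as they grow. Individual rats will vary, but the group should be clearly hypersensitive.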